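A soil analyst would naturally assume that rinsing a mineral fraction removes only the salt used to separate it. Carbon leaves as well, probably through dispersal and dissolution, and some soils lose more than others.

Washing immune cells from mouse lungs can also undercount. Severely damaging fibres may yield modest counts, possibly because congested tissue retains cells. In both methods, uneven recovery can change a ranking.

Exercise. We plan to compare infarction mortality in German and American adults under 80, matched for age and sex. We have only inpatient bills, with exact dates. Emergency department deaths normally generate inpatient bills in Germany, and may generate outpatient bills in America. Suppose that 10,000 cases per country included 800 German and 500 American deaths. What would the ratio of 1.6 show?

Solution. Entry into these files depends partly on surviving long enough, so recovery of deaths is uneven. American emergency deaths are the lost carbon or uncollected cells. Billing therefore inflates the ratio, penalizing Germany for its more complete record.

Unlike the soil analyst, we cannot skip the rinse. Lacking emergency records to add back, we must exclude all same-day stays, including survivors, in both countries.

For practice, assume 500 German stays with identical admission and discharge dates, including 230 deaths, and 300 American ones, including 85. Mortality becomes 570/9,500, or 6.0%, against 415/9,700, or 4.3%. Report this ratio of 1.4 beside the original, stating that it omits arrival-day deaths and does not establish a difference in care.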